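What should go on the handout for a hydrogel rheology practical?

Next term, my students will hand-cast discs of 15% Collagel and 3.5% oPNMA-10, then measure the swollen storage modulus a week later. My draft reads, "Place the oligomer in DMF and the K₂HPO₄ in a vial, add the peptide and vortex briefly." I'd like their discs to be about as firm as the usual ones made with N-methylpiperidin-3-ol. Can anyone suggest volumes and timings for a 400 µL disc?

Rewrite that instruction first, because it will give softer discs than you want. Peptide can go in last with the organic base, but to get comparable firmness with phosphate, have students mix it with the peptide beforehand. I would print the following.

1. Measure 160 µL of 37.5% (w/v) Collagel in water into a flat-bottomed glass vial, and add 40 µL of 0.87 M K₂HPO₄.
2. You will see a white precipitate. Start a timer and mix thoroughly for at least 30 seconds. If any cloudiness remains, keep going.
3. Show a demonstrator your clear solution. In the fume hood, add 200 µL of 7% (w/v) oPNMA-10 in DMF and shake for five seconds.
4. Leave the vial to set. The gel needs approximately seven minutes at 20 °C to reach 1 kPa.

Between classes, the discs need two days of ambient drying, a day at 600 mbar and a three-day wash in phosphate-buffered saline. Have the demonstrators keep the oligomer and hand it out only when they see a clear vial.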